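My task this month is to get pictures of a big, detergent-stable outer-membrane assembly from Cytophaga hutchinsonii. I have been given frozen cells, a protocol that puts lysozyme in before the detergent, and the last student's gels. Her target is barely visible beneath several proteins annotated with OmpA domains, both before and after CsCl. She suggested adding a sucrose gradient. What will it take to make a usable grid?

Those contaminants share a wall-binding domain, so leftover peptidoglycan probably holds them in large particles. Another gradient would leave those particles intact.

I will start with detergent lysis, clarify, and collect the pellet at about 140,000 × g for 40 minutes. With the wall now accessible, I will resuspend in Tris, 500 mM NaCl, 1% dodecyl maltoside and protease inhibitors, adding 5 mM EDTA and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, a second spin should separate my assembly from the liberated proteins.

This explanation is only inferred, so I will process half the cells her way for comparison.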